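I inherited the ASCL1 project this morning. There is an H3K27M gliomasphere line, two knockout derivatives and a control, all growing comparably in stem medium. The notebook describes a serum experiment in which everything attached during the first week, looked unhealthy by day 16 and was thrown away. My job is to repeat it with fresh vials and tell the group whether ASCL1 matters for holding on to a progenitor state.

I doubt those unhealthy flasks were finished. A few weeks of death can precede the return of floating spheres, and that return is where controls might part company with knockouts. I need incubator space for a count at weeks four to five, plus flasks running to week 10.

The cells capable of coming back are scarce, so I'll seed a million per uncoated T25, from vials with no serum history. They get DMEM/F-12 and 10% FBS without B27 or growth factors, while sister cultures stay in stem medium. With no established feeding schedule, I'll exchange half twice a week, put the floaters back and leave them unsplit.

Weekly pictures of a control pilot will set my scoring day. Then I need three independent repeats, ten random fields per flask, and mean count times flask area over field area.

I mustn't pool the final harvest. Attached controls could turn ASCL1 off and pass for knockouts, so spheres get their own tubes. And if controls show no regrowth after a few months, I'll report that the assay cannot answer our question.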